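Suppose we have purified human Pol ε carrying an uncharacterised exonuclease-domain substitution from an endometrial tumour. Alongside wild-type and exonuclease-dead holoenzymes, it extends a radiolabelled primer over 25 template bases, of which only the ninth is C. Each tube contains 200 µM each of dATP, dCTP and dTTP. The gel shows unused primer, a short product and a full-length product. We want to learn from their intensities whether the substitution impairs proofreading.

Begin with one enzyme arriving at a base whose partner is absent. It can leave a stalled product, or insert a wrong nucleotide and extend it. Proofreading opposes the second outcome by removing the error.

If N primers reach the site and each passes with probability p, the full-length signal F is proportional to Np, and the stalled signal S to N(1 − p). Therefore:

Percent bypass = 100p = 100 × F / (F + S).

Unextended primer never reached the site and is excluded. The procedure follows from what makes p informative.

First, and above all, p must depend on proofreading. At template C under these conditions, it barely does. Wild-type Pol ε passes about as often as exonuclease-dead enzyme, chiefly by inserting A. That error may escape editing, although the mechanism is unproven. Resemblance to wild type therefore cannot clear our variant, and changing the neighbouring bases helps little. Build templates with a single A, G or T, and omit dTTP, dCTP or dATP, respectively.

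Second, errors must be extended often enough to expose a difference. Supply each remaining dNTP at 200 µM, since at roughly 5–35 µM the controls can become indistinguishable.

Third, each primer should get one encounter. Match the enzymes by synthesis with all four dNTPs, then use a several-hundredfold excess of primer-template so that stalled molecules are seldom revisited.

Fourth, single encounters predict a constant ratio. Sample at minutes one through four at 37 °C. Average the percentages if they stay flat while products accumulate and much primer remains. If they rise, cut the enzyme or the time.

Finally, place the variant relative to both controls. This yields a ranking, which cannot be converted into a cellular mutation rate. The evidence for the base dependence is limited and differs among laboratories, so first test your controls on all four templates.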